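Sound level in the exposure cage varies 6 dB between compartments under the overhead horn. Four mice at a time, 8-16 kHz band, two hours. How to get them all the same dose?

Put the cage on a slow turntable centred under the horn, with four wedge-shaped compartments at the same radius. At one to a few revolutions per minute, every mouse passes through the same field, so differences between compartments average out. Keep the compartments small, close to the axis and low enough to limit rearing, with one mouse in each so they can't shield one another.

It also pays to flatten the field, since rotation won't remove a gradient from centre to edge. The likeliest cause is the horn beaming at these frequencies. Raise it, doubling the distance if the driver has about 6 dB to spare, and aim it straight at the centre. Reflections come next, because the wavelengths are only 2 to 4 cm. Use thin wire mesh throughout, lift the cage clear of solid trays, and line nearby surfaces with 5 cm acoustic foam. To tell the two apart, move a microphone across the area with and without the cage. A smooth fall away from the axis means beaming, while irregular peaks or changes with the cage mean reflections or shadowing.

Verify with a quarter-inch microphone at ear height, with the lid on and dummy mice in the other compartments. Step the turntable through eight positions and average the energy, aiming for compartments within 1 dB of the target. Compare third-octave bands too, since matching overall levels can hide a shortfall near 16 kHz. Leave a reference microphone in a fixed spot during exposures, because driver output can sag as it heats.

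If a turntable isn't practical, turn the cage a quarter turn every 15 minutes, so each mouse visits every position twice. That equalises energy, although the order of loud and quiet periods differs. Otherwise, expose two at a time in the best-matched compartments. Either way, balance experimental groups across positions and runs, and expect some spread in threshold shifts even with identical doses.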